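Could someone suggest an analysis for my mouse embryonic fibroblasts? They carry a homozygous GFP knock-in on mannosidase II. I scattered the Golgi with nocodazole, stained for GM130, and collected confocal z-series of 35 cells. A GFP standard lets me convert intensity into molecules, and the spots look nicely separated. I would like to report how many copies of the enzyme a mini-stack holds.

First work out how many mini-stacks each spot contains, because nocodazole can leave them in pairs. Segment on GM130, keep touching pairs together, and measure each object's long axis, L, after deconvolution. Assign it n = max(1, round(L/l)) stacks, where l is the length of one stack. The endothelial value is about 0.6 μm, but establish yours by electron microscopy if you can.

Next, convert background-subtracted GFP to molecules. Within each cell, divide the summed molecules by the summed n of those same objects.

A plain average over spots credits both members of a pair to one stack, inflating the answer by 1 + f, where f is the fraction of spots that are pairs. In endothelial cells, f can be around one half, implying a roughly 1.5-fold overestimate.

Findings differ between labs, and fibroblasts may behave differently, so measure and report your own f. Check that two-stack objects are about twice as bright as singles, confirm some by super-resolution, and see how far your answer moves with l and the threshold.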